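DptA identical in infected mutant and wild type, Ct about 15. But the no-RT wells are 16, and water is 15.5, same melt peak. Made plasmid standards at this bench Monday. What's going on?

This is almost certainly DptA template contamination, most likely from Monday's plasmid. Water at 15.5 with the same melt peak means contaminant could account for all your signal, so the genotype comparison is unusable. Genomic DNA wouldn't explain the water, and primer dimers would normally melt differently.

Replace the water, master mix and primer dilutions. Clean the bench, racks and pipettes with fresh 10% bleach, then rinse. Set up elsewhere with filter tips and pipettes that never handled plasmid.

Run water controls first, and if they're still positive, reorder the primers. Once they're clean, retest your no-RT samples and cDNA. If the no-RTs still amplify early, re-extract from fresh flies. Vector backbone primers can confirm plasmid is the source.

From now on, dilute standards in a separate area and load them last.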